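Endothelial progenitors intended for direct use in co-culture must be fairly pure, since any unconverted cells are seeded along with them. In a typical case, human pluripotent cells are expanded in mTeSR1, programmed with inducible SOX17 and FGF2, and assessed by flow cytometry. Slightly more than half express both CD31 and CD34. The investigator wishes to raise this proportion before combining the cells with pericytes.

The first adjustment belongs in routine maintenance. Transfer the stem cells to albumin-free E8 and grow them for several passages, initially three, before inducing SOX17. The medium used beforehand influences how completely the population converts, and adaptation can raise purity to roughly 90%. Increasing FGF2 while retaining mTeSR1 does not provide the same improvement. The mechanism is unresolved and the evidence covers only one line, so verify the benefit by inducing adapted and unadapted cultures identically and comparing their CD31+CD34+ fractions on the same harvest day.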